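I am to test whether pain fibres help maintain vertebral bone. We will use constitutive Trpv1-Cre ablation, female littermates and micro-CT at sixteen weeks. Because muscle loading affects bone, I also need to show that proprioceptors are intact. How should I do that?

One gene is choosing what dies, and genes are often shared with unsurveyed cell types. Antibody against the neutrophil marker Ly6G can also reduce eosinophils in allergic lungs, probably because many carry it, and their effects get misassigned. I could likewise credit pain fibres with a bone change caused by altered muscle control.

The particular fact I need is that embryonic Trpv1 marks some proprioceptors serving back muscles and contacting the median motor column. Limb proprioceptors differ molecularly, so leg spindles and lumbar counts would reassure me falsely.

I'll count parvalbumin and Runx3 neurons at T6-T9 and L3-L4 separately, and innervated spindles in erector spinae and one leg muscle. I'll also count VGLUT1 boutons on median and lateral column motor neurons, comparing everything with controls before I claim sparing.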